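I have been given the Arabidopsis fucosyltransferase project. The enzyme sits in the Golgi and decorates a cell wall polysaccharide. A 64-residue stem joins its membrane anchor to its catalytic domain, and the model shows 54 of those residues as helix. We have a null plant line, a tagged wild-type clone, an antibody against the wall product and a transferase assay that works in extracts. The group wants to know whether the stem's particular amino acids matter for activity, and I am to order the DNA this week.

My instinct is to swap in 64 residues of glycine and serine, but would that really hold length constant? A helix advances about 1.5 Å per residue and an extended chain about 3.5 Å. My stem therefore reaches roughly 116 Å at most, while its replacement could stretch to 224 Å and would usually be coiled. Linkers can fail by being too long as well as too short. If that one construct were inactive, I could not blame the lost sequence.

So the first order needs several lengths, above all one at 50–60% of the native count. Matching maximum reach gives (1.5 × 54 ÷ 3.5) + 10, or about 33 residues. I will order 4, 33 and 64, with 33 as my favorite. The formula is unvalidated and may not carry over to plants, which is why I want a construct on either side.

I will express all three beside wild type in the null line, measure the wall product, and divide extract activity by enzyme abundance. That abundance must include clipped forms likely to contain the whole catalytic domain, or I could inflate specific activity. I will also image each protein against endoplasmic reticulum and Golgi markers. A weak construct stuck in the reticulum may have a folding or trafficking fault that another length would cure.

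My conclusion will rest on whichever linker does best. If even one restores full activity, the native sequence is unnecessary for activity under these conditions, however badly the others do. If none does, I will try lengths around the best, and cross-check with single-helix deletions and a soluble stemless enzyme.

Even a rescue would leave the stem's other jobs open. I will test stability by cycloheximide chase and assembly by co-immunoprecipitating differently tagged copies. I should also try the native promoter, since overexpression may flatter the result.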